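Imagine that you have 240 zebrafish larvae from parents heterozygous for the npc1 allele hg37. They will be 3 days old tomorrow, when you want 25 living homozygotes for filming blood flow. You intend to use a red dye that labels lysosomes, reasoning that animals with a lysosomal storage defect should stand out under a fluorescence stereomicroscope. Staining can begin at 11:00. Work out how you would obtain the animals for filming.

**Question 1. What would you see if you examined the larvae as soon as staining ended, and what should you conclude?**

You would see larvae of much the same brightness. About 60 of the 240 should be homozygotes, but at this age fresh LysoTracker Red staining makes them only slightly brighter than the rest, so taking the brightest sorts them poorly. It would be wrong to conclude that the dye is useless or that the cross contains no mutants. The useful difference appears after a 2-hour washout, when the olfactory placodes, at the front of the head, remain strongly stained in mutants and not in siblings.

**Question 2. What procedure should you follow, and which step matters most?**

Keep the clutch at 28.5°C until it is 3 days old. Rinse twice with fresh egg water. Add LysoTracker Red DND-99 diluted 1:1000 in egg water, for example 10 µl in a final 10 ml, and incubate in the dark for 1 hour. Rinse three times with fresh egg water, then let the larvae sit in dye-free egg water for 2 hours. Anesthetize them in 0.16 mg/ml tricaine, mount them in 3% methylcellulose, and inspect their heads under the fluorescence stereomicroscope. Keep those whose placodes are still strongly red.

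The 2 hours in clean water matter most. Quick rinses alone leave you with freshly stained larvae that are hard to tell apart.

**Question 3. What can you say about the two resulting groups, and which larvae do you film?**

Nearly all of the bright group are homozygotes, up from about one in four before sorting. The dim group cannot be labeled non-mutant, because the proportion of mutants that the sort misses is unknown. For filming you need only the bright group. Stain from 11:00 to 12:00, rinse, wait until just after 14:00, and collect 25 larvae whose placodes have stayed bright.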